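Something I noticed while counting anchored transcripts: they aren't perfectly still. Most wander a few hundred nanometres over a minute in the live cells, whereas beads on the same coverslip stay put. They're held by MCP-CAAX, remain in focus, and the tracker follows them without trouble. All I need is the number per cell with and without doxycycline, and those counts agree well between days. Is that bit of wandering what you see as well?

That wandering is expected, and nothing you describe needs fixing. CAAX holds the coat protein in a fluid membrane, so an anchored transcript can still move sideways, slowed by its multiple anchors and the cell cortex. A few hundred nanometres over a minute fits that well, and the stationary beads rule out stage drift.

Since the spots stay in focus, track cleanly and give reproducible counts, the motion should not affect your comparison. Keep the same detection settings and counting window with and without doxycycline, and carry on counting.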